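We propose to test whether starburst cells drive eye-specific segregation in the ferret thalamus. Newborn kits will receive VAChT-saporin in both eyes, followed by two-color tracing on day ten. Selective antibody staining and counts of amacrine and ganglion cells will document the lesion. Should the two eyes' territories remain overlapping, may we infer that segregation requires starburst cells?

This inference treats a selective label as a selective killer. Fixed-tissue binding cannot predict uptake or vulnerability during development, so the heaviest unintended damage may fall outside the region inspected. Because your counts cover only the inner retina, overlap following a mixed lesion would be ascribed to one cell type.

Although the evidence is thin and the cause unknown, VAChT-saporin can deplete horizontal cells in ferret kits as much as starburst cells, even with most ganglion cells surviving and photoreceptors looking normal. Please add day-ten vertical sections at matched eccentricity, stained for ChAT, calretinin and Brn3a, and count each class across all layers against saline controls. Confirm any horizontal cell deficit with calbindin. If it is substantial, you may conclude that the treatment disturbs segregation, but must leave the starburst requirement unresolved.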